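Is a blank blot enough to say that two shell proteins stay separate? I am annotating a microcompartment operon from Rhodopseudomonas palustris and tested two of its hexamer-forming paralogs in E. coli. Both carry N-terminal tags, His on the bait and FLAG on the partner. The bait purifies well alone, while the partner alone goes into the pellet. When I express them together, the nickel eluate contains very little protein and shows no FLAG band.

**Best answer:** No, because you recovered hardly any bait. An aggregation-prone partner can pull a soluble bait out of solution, so this eluate cannot establish incompatibility. You have also tried only one tag layout, and layout can decide whether shell-protein mixing is visible.

First express each subunit singly with a short tag at each end in turn, noting solubility and any extra bands that suggest cleavage. Do not discard the partner for being insoluble, as co-assembly sometimes rescues such proteins.

The decisive step is to co-express the four layouts side by side: both tags N-terminal, both C-terminal, and the two opposite-end pairings. Add a culture making His and FLAG versions of the bait, which shows the signal to expect from efficient mixing. Inspect the stained eluates, then select the layout with plenty of full-length bait and the strongest partner band.

Opposite-end tags help with Synechocystis CcmK3 and CcmK4, but that rests on qualitative blots and is no general rule. A negative becomes credible when bait is recovered, the partner is expressed, the control works and every layout stays blank.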